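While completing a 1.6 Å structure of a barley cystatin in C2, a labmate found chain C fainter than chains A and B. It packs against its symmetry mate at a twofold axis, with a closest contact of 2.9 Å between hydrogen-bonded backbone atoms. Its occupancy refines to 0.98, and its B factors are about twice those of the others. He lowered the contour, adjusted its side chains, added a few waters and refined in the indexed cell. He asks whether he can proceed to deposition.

His procedure is appropriate, and he can proceed after normal validation.

A faint chain near a twofold deserves a second look because it may be present only a fraction of the time, such as one-third, and share space with its symmetry mate. In that case the densities are superimposed, and rebuilding in a temporary ordered supercell helps to tell them apart. Here the occupancy is essentially one, and the closest approach is an ordinary hydrogen bond. Both molecules are present together, each in its own density. The higher B factors explain the faintness, and enlarging the cell would accomplish nothing.

He should fix the chain's occupancy at 1.0 and continue in the measured cell. TLS refinement is worth keeping if it improves R-free. He should inspect the difference map, check rotamers, backbone geometry and symmetry contacts, and remove waters that lack convincing density or hydrogen-bond partners. Any doubtful loop can be checked with an omit map and left unmodeled if unsupported. The coordinates and original structure factors can then be deposited.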